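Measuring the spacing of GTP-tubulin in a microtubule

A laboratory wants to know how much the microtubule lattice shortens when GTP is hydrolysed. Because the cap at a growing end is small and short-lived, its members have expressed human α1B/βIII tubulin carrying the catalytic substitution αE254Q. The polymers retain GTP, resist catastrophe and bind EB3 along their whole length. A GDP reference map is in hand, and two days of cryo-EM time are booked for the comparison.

These checks do not establish that the polymer resembles a cap. Pure αE254Q grows and nucleates too fast, curves, and shows only about half the expansion of the best mimic. The lattice probably amplifies a small defect repeated in every dimer.

Make Q the minority component, starting with 2 µM αE254Q, 8 µM αE254N and 1 mM GTP. Pure N is also unsuitable, since it grows slowly and binds EB3 in segments.

Grow seeded microtubules across 5–30% Q with 40 nM fluorescent EB3, alongside both pure mutants and wild type. Fit plus-end speed with a saturating exponential, and select the fraction giving wild-type speed and straight, evenly decorated filaments. Then check the on-rate, nucleation, persistence length and protofilament number against wild type, and confirm incorporation by mass spectrometry.

Reconstruct undecorated, 13-protofilament microtubules without symmetry, because EB3 hides the difference between Q and the mixture. Expect a dimer rise near 83.2 Å, against 81.5 Å for GDP. Report it as a mimic's value, since the native cap lacks a high-resolution structure.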